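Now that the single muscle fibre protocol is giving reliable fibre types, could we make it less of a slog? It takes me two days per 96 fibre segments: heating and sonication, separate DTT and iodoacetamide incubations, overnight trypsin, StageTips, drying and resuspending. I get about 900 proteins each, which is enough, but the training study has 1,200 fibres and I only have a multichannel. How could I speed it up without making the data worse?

Yes, switch to a one-pot digest. Heat and sonicate in 20 µL of 100 mM TEAB with 0.02% DDM, 5 mM TCEP and 20 mM chloroacetamide, allowing ten minutes at 95 °C. Cool, add trypsin/Lys-C at about 1:25, and digest for three hours at 37 °C.

Acidify, spin and inject the supernatant through a trap column, eliminating StageTips and drying. Without a trap, use a 96-well desalting plate. Two staggered plates a day is realistic.

First compare both protocols on halves of 16 fibres, checking myosin proportions, protein counts and missed cleavages. If extraction suffers, keep your current buffer and desalt by plate. If digestion suffers, return to overnight, which adds no labour.

Balance each participant's timepoints within plates, and include a pooled control on each.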